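Fluorescent tagging in isolated leaf cells is meant to reveal where a chloroplast protein resides. If the cells wait in the dark, however, a protein of the internal membranes can get no farther than the chloroplast's fluid. Light lets it complete the route, probably by generating a proton gradient needed for insertion.

What carries over to other fields is that a valid sorting signal is only a request for transport. Whether it is met depends on the passenger, the machinery and the state of the cell.

Exercise.

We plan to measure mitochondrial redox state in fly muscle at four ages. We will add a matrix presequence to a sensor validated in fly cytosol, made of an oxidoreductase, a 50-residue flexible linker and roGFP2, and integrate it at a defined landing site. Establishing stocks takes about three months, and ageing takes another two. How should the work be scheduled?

Solution. The presequence is the request, the sensor is the passenger, and nothing in the plan confirms that it reaches the matrix. If it stops outside, five months of work could describe cytosolic ageing while mitochondrial changes go unseen.

In the leaf cells one adjusts the incubation, but here the first suspect is the construct. The NADPH sensor NTRC–roGFP2 works in the cytosol with a 45-residue linker, yet fails to accumulate in mitochondria or chloroplasts. With 30 residues it reaches both and responds equally well. The cause is unknown, so that length is only a starting point for another sensor in flies.

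Put a linker comparison first on the calendar, ahead of stronger presequences or new linker compositions. Build versions with 50, 30 and about 25 residues and one shared presequence. Image them in cultured fly cells against a mitochondrial marker, and test their responses, since excessive shortening could hinder contact between domains. Make stocks from a version that passes both tests, and confirm its location in muscle before ageing the cohorts.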